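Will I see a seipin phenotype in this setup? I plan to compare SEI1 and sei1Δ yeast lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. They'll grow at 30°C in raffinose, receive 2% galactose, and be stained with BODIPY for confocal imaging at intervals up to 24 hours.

Best answer. People usually worry about glucose repression, but your raffinose preculture takes care of that.

The subtler question is whether the cells are challenged enough, since weaknesses stay hidden when little is demanded. Colon cell sheets, for example, look fine on an inadequate membrane until they face oxygen loss and bacteria. Yeast relying on their native steryl ester synthesis have few, small droplets at 30°C, so seipin loss looks mild until they're grown at 37°C for a day.

That masking probably depends on a meagre ester supply, and you won't have one, because induced ARE1 drives synthesis without heat. Expect most control cells to have droplets within an hour, with sei1Δ lagging and showing clearly abnormal droplets at 24 hours. Run it at 30°C as planned.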